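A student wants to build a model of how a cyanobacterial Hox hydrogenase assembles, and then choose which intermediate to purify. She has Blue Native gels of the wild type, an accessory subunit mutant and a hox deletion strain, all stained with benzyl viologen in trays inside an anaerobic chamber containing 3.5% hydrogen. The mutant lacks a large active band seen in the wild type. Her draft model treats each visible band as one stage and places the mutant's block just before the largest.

**Question 1. Why can these gels not yet support the model?**

They may omit active forms. Dissolved H2 at room temperature is about 0.8 mM multiplied by its partial pressure in atmospheres, so the chamber provides roughly 30 µM, about a thirtieth of what pure hydrogen gives. Hydrogen is the substrate and helps reactivate oxidized [NiFe] enzymes, and complexes differ in how much they need. A major form could be invisible in both strains, and the mutant's missing complex could be assembled but unstained.

**Question 2. How should she obtain the inventory that the model needs?**

She should stain under 100% H2. First she runs duplicate chilled, anoxic Blue Native gels of all three strains at equal loads, around 200–400 µg of crude protein per lane. Inside the chamber, she seals one in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen, optionally adding tetrazolium chloride for permanence. She flushes it with pure hydrogen at a safely vented station and maintains that atmosphere, photographing without admitting air until no new bands appear. The duplicate stays under chamber gas with matching dye and time, showing which forms need high hydrogen. Every active band absent from the deletion lane then goes for mass spectrometry.

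**Question 3. When may she propose a block and choose a target?**

She first labels the bands by apparent mass and compares these with summed subunit masses, allowing repeats. Subunits found together may belong to different complexes that migrate together, and small ones may be missed. If the mutant's band appears under pure hydrogen, its earlier absence did not show failed assembly. If it stays absent, she should slice the lanes and check whether subunit distributions shift before proposing a block.

Her target remains a candidate, since subcomplexes can arise during electrophoresis and pure hydrogen does not establish physiological activity. The evidence for hidden forms is qualitative and limited to one enzyme, so she should rely on her own matched gels.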